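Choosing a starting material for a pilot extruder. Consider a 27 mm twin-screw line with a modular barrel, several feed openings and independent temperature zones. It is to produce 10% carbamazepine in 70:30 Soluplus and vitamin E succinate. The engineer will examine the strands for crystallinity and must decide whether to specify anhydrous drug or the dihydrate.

Conventionally, each form is blended with the excipients and fed at the throat. Practical experience shows that this removes the very advantage the dihydrate offers. Kneaded into molten carrier, slurry-made dihydrate becomes amorphous at 60 °C in roughly a minute, while anhydrous form III retains traces even at 140 °C. This is established at 18 mm, and a larger line requires confirmation.

Configure the first zones to melt the excipients at 140 °C. Introduce the dihydrate through a later opening, immediately ahead of a 90° kneading element. Cool from that opening to the die toward 60 °C as the drive allows, bearing in mind that torque rises about sevenfold on the smaller machine.

Holding dry loading and settings constant, also run anhydrous drug through the later opening and preblended dihydrate through the throat. Judge each strand by polarized light microscopy and a degradation assay. Where all retain crystals, repeat with more intensive mixing or less drug. Prefer either simpler route if it passes both tests, and specify downstream dihydrate when it alone succeeds.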